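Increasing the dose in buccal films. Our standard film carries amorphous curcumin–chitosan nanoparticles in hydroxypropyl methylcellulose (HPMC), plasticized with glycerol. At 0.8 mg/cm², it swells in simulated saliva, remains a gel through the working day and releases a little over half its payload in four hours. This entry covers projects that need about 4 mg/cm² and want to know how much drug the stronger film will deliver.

1. Measure release at the target loading first, beside the standard film. Allow for only a few percent release, which can mean less drug than the standard delivers. Square-root scaling and even constant released mass can overpredict severalfold, probably because drug dissolves faster than it escapes the gel and precipitates inside.
2. Calculate expected concentration as measured payload × area × fraction released ÷ medium volume. Use low standards and minimal dilution so weak samples remain measurable.
3. Plot percentage and mass per area, since percentage alone obscures falling delivery. Compare dose per volume with measured solubility to exclude saturated medium.
4. If release collapses, switch to a faster-disintegrating matrix, such as hydroxypropyl starch, which can release most of the load. Time disintegration yourself, as no cutoff is established.
5. Leave plasticizer swaps, polyvinyl alcohol and alginate until last. Even additives that help at low loading are unlikely to rescue this film.
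6. Recheck uniformity and storage crystallinity, because both can suffer in heavily loaded starch.

The evidence is narrow, so test intermediate loadings to locate any collapse.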